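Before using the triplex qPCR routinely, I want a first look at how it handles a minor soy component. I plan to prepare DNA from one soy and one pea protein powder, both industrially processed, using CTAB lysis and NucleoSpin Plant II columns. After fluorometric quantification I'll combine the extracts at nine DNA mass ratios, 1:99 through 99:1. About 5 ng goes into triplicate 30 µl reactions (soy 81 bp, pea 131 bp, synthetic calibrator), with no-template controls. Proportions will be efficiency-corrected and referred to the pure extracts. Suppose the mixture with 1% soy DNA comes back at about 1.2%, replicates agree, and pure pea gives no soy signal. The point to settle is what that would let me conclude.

The obvious reading is that the triplex detects soy at 1% of total DNA in a pea background and measures it about right. Pure pea gives no soy signal, so cross-reaction does not explain the result, provided the no-template controls are clean too. The gap between 1.0% and 1.2% is only about a quarter of a cycle. The reaction holds roughly 50 pg of soy DNA, or a few dozen haploid genome equivalents, so a gap that size is within ordinary sampling, pipetting and calibration error.

What could undo this is the state of DNA from processed powders. Fragmentation reduces the number of amplifiable copies per nanogram, probably more for the 131 bp pea target than for the 81 bp soy target, which would inflate the apparent soy share. However, the mixtures are made from the very extracts used as the pure references. If only half the pea targets are intact, that is equally true in pure pea and in every mixture, and the loss cancels.

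Carried-over inhibitors would have to affect the mixture and the pure references differently enough to shift the ratio. With column-purified DNA at only 5 ng in 30 µl, there should be little carryover, and appreciable inhibition would show as a delayed calibrator. Recovery close to the known value at the most lopsided ratio is itself evidence that neither damage nor inhibition is distorting the measurement much.

The straightforward reading holds. I could conclude that, for these two extracts, the assay detects a 1% soy DNA component and quantifies it with good agreement, about 0.2 percentage points above nominal, with no soy signal from pea. That is a statement about DNA mass proportions, which is what I mixed, and it is a successful first look. The other eight ratios will show how well the agreement extends across the range.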